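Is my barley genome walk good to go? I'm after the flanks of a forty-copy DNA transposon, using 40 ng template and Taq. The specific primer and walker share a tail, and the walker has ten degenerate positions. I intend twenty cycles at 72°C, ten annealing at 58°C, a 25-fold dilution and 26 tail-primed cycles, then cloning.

Best answer: Your only protection against irrelevant products is that they need an inefficient step twice, whereas targets need it once. A filter of that sort can be powerful, but weakens with every extra attempt.

The step is walker priming, and each cycle at 58°C is another attempt. Ten is more than you are likely to need, and may add smear and raise the risk of walker-to-walker fragments.

Cut those ten cycles to two, and treat five as the ceiling. In maize, a linear phase plus so few permissive cycles gives bands that are real junctions without nesting, probably through this filter. To find out whether barley follows suit, run round one with each primer separately as well as together, and reamplify everything. If only the combination gives sharp bands, expect junctions and confirm by sequencing clones. If the walker alone gives bands, go down to one permissive cycle.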